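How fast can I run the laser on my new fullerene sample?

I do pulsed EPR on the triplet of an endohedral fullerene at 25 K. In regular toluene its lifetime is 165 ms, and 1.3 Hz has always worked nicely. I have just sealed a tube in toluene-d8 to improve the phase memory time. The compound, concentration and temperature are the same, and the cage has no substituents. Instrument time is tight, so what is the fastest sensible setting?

Expect something near 0.9 Hz, and remeasure the lifetime before settling on it.

An unsubstituted cage has no hydrogens, but it can still lose energy to its surroundings. Rates add, so 1/τ = k_intrinsic + k_matrix. Yours total about 6 s⁻¹, and switching to toluene-d8 may remove 1 s⁻¹ or so. A reasonable guess is a lifetime about a third longer, say 215 to 230 ms.

The fraction surviving to the next shot is exp[−1/(fτ)]. At 230 ms, your usual setting leaves about 3.5% instead of 1%, while 0.9 Hz brings it back under 1%.

To get the real number, drop to 0.5 Hz and record the echo out to 1.2 s or more after the flash. Give the early polarization decay its own fit component. Assuming spin–lattice relaxation is much faster than triplet decay, the remaining absorptive tail yields τ. Set f no higher than 1/(4.6τ), then halve it once to verify that neither τ nor the per-shot intensity moves.

Support for the one-third figure is slim, so trust your own curve over my guess.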